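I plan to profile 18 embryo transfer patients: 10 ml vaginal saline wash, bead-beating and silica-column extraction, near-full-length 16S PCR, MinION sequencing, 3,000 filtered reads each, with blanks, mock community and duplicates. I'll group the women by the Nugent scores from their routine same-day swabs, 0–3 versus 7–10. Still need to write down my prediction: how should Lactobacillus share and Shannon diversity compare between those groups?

Nugent scoring rewards large Gram-positive rods and penalises Gardnerella-like and curved forms, so it measures much the same contrast as sequencing. The question is whether any step could erase a difference likely to exceed 50 percentage points.

A wash may recover loose bacteria better than adherent biofilm, giving a different mix from a swab. However, both collect mucus and shed epithelial cells with their attached bacteria. A twofold bias favouring Lactobacillus would move a true 10% share to 18%, and a true 95% to 97%. Closing that gap would take a bias of tens of times or more, which is implausible for two samples of the same surface.

Material is also unlikely to run short. Roughly 10⁷ to 10⁹ bacteria per wash would supply tens of nanograms to micrograms of bacterial DNA, far above reagent background. Host DNA might approach column capacity, but that would reduce yield without strongly selecting among genera. At 3,000 reads, sampling error is at most about one percentage point, and a 1% taxon yields around 30 reads, enough to capture the taxa that drive Shannon diversity.

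Primer bias could be larger, because some 27F versions amplify Gardnerella poorly. This would inflate the Lactobacillus share in high-scoring women, but Prevotella, Sneathia, Megasphaera and other anaerobes should still mark those communities as mixed. It would probably narrow the contrast without reversing it.

The prediction is therefore a higher Lactobacillus share and lower Shannon diversity at Nugent 0–3 than at 7–10. Rough expectations are over 90% Lactobacillus and a genus-level Shannon index below 0.5 (natural logarithm), versus usually under 30% and about 1 to 2.5. Individual exceptions may occur, particularly with L. iners, which stains ambiguously. Scores of 4–6 fall outside the comparison, and the high-scoring group may contain only a few women.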